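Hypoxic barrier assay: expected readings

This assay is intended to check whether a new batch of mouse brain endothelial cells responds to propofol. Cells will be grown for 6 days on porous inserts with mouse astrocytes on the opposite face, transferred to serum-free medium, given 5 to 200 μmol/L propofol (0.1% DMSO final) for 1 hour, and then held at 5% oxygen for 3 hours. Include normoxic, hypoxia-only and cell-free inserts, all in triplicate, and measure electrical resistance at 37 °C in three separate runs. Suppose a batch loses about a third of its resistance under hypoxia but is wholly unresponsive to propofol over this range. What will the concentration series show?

What I am really following is ionic current between two electrodes. It crosses medium, endothelium, filter and astrocytes, passing the endothelium mainly through its junctions. Subtracting the cell-free insert removes the medium and filter, and multiplying by area leaves the resistance of the cell layers, including a small astrocyte share. Edge leaks could bypass the cells, but would not track concentration. Serum withdrawal may shift the baseline, but the controls share it, and measuring at 37 °C prevents cooling from inflating the readings. Hypoxia then opens the junctional route enough to remove a third of the resistance.

The propofol can stay dissolved, enter membranes or be left on plastic, but such losses cannot alter the response of cells that ignore it throughout this range. It is essentially uncharged, so it adds no meaningful conductivity either.

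That leaves DMSO, which reaches every treated insert but apparently not the hypoxia-only ones. At 0.1%, roughly 14 mmol/L, could it scavenge radicals or disturb membranes and ZO-1 enough to pass for a drug effect? To mimic even half protection, it would have to lift resistance from about 67% to 83% of normoxic values. That is unlikely at a concentration endothelial barriers generally tolerate well, with membrane effects usually needing considerably more. Because DMSO is the same at every dose, any small effect would also shift all the points together without creating a slope. A hypoxic vehicle insert would identify such an offset, but I do not expect an appreciable one.

So I expect a flat series. From 5 to 200 μmol/L, blank-corrected resistance will sit at about two-thirds of the normoxic value, matching the hypoxia-only inserts within ordinary scatter. The assay will correctly show a batch that responds to hypoxia but not to propofol.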